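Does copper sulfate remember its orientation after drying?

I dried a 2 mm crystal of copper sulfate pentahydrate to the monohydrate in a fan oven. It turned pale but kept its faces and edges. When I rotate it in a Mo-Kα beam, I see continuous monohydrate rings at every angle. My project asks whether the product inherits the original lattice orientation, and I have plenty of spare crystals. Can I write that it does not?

Penetrating X-rays average over the illuminated volume, so your rings mainly describe the interior and could hide an oriented skin.

That matters because water escapes poorly from inside a crystal, however good the fan. Gypsum only 1–2 mm across keeps its shape yet gives essentially random bassanite, apparently because trapped water dissolves the parent and precipitates new crystals. Micrometre-sized gypsum grains keep their orientation. Copper sulfate may behave differently, so test it before concluding.

Grind a spare crystal to micrometre size before heating. Crushing your dried specimen cannot restore lost alignment. Heat a thin, uncovered layer beside an intact crystal, and check the hydration state by mass loss. Then promptly record brief electron diffraction exposures from several grains, at several positions on each. Index the patterns, since the vacuum and beam can change a hydrate.

Single-crystal monohydrate spots across a porous grain that began as one crystal support inherited orientation. If the large piece still gives rings, report each result with its specimen size and technique.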